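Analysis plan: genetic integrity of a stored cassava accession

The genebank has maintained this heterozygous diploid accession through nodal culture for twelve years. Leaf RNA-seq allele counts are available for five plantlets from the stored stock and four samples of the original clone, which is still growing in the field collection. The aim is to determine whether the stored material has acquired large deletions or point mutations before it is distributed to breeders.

Each plantlet will be compared individually with the field clone, and regional allele losses will be retained even when only one plantlet shows them. Long culture can leave a stock with several cell lineages, distributed unevenly among and within plants. A consensus filter could therefore discard its predominant deletion, and pooling would dilute the signal.

The baseline will consist of well-covered sites heterozygous in all four field samples. We will scan both broad windows and short runs of adjacent genes, judging them against differences among the field samples. Partial losses will count. In a diploid with a deletion in a proportion f of cells, the affected allele has an expected fraction of (1−f)/(2−f), although RNA follows this only roughly.

Two sites per region will be genotyped in DNA from roots, stems and leaves of about forty plants, with field controls. DNA depth will be used to check copy number. Point markers will be listed separately and must appear in all five plantlets. Unexpressed and homozygous regions will be reported as unassessed.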